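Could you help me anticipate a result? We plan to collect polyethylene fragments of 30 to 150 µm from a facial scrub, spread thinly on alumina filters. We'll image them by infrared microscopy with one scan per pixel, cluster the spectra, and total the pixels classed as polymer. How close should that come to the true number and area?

Your plan lets a pixel count only if a brief measurement is good enough to recognise. Wherever signal fades towards an object's boundary, that rule trims the outline and can erase faint objects entirely. Blur and partly filled pixels can push the other way, but you can't assume the errors average out.

Infrared spectra do weaken at particle edges, so I suspect your area will be low. The count may be low too, though it is less predictable, because one patchily recognised fragment can appear as two. Fast Raman maps can lose over half the area, but results differ between labs, and I can't give you a figure for infrared.

I would let a photograph supply number and size, and use spectra only for identity. Take darkfield images in which the smallest fragment covers more than about 50 pixels, and check the automatic outlines against several hand-marked fields. Then collect one longer spectrum near each centre, and sum the optical areas of confirmed polyethylene. To find out how your original plan performs, map one of those fields, overlay the images, rejoin split pieces, and divide the mapped area by the confirmed optical area.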